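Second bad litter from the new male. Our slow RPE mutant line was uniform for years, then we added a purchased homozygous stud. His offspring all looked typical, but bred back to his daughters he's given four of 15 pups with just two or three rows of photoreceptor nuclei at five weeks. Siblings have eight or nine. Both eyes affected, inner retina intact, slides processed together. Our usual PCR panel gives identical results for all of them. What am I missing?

The stud most likely carries a second, recessive retinal mutation that your panel doesn't detect. His first offspring would look typical, half his daughters would be carriers, and their litters by him would be about one quarter severely affected, which fits four of 15.

Pde6b is the first gene I would check. Two or three rows at five weeks resembles a partial loss of function such as rd10 more than rd1, which leaves about one row by three weeks. An rd1 assay targets exon 7 and won't detect rd10 in exon 13, so check what your panel covers and test the stud, the dams and the affected pups for both. For rd10, amplify exon 13 and Sanger sequence c.1678C>T (p.R560C). If it is the cause, the parents will show overlapping C and T peaks on the coding strand, and the severe pups T alone. If those tests are negative, send two or three affected pups, a typical sibling and the stud for exome or genome sequencing, looking for variants homozygous only in the severe pups.

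It could also be a modifier that acts only with your RPE mutation. Outcrossing to wild type and intercrossing will show whether severe disease occurs independently, but you needn't wait for that.

Stop using him for colony breeding, save tissue, tell the supplier and flag experiments involving his descendants, since normal-looking animals may be carriers. Rebuild from stock that predates him or from frozen material. If neither exists, keep only descendants cleared by genotyping or test mating, and retain one carrier pair until you have identified the allele. Genotype future imports for rd1, rd8 and rd10 before pairing, and check litters by OCT at four and six weeks, especially once their descendants are interbred, to catch what the panel omits.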